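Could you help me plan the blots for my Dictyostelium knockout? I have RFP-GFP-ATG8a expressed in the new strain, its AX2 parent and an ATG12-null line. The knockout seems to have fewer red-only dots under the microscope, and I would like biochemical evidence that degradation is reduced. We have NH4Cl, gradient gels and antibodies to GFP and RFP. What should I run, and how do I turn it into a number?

Plan around a cleavage product of roughly 54 kDa, consisting of RFP still fused to GFP. It is easily mistaken for an intermediate, yet it may be the only product you see. The familiar free GFP score could be essentially zero in all three strains and hide your phenotype.

Give each strain two successive two-hour treatments with 100 mM NH4Cl, alongside untreated controls. Check the predicted sizes for your construct and image everything between 20 and 100 kDa. Both antibodies should recognise the product and the full reporter at about 70 kDa. Evidence for this pattern is limited to one construct and treatment, so make sure the lower band weakens in your ATG12-null line. It need not vanish.

From the anti-GFP blot, take background-subtracted intensities and compute I54 / (I54 + I70), comparing only strains treated alike. Should an autophagy-dependent 27 kDa band turn up, add it above and below the line.

Finally, count red-only dots as a proportion of red-only plus yellow dots after the same treatment. A real defect should lower both measures, though perhaps by different amounts.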